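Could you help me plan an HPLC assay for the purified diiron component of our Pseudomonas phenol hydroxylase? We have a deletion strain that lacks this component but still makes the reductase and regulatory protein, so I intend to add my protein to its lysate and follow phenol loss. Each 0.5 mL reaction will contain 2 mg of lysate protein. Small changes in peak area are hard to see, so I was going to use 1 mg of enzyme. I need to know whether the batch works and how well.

Start with 0.2 mg, which is 0.1 mg per mg of lysate protein. Your lysate holds a fixed supply of partners, and surplus oxygenase probably ties them up so that fewer complete complexes form. The total rate can then fall. Even 0.5 mg could make a good batch look dead.

1. Keep lysate protein at 2 mg and add 0, 0.05, 0.1, 0.2 or 0.4 mg of oxygenase, matching the buffer volumes.
2. Include a buffer blank and parent strain lysate with and without 0.4 mg. If the addition slows that lysate, the preparation inhibits at this dose.
3. Start with NADH, quench timed samples and calculate initial rates.
4. Where rate rises proportionally with dose, calculate apparent specific activity as (rate with oxygenase − rate without) / mg added. This value also depends on partner supply.

If nothing works, go lower or add purified regulatory protein equimolar with the oxygenase before checking iron content and subunits. The starting ratio rests on limited evidence from isoprene monooxygenase, so let your own curve set the final dose.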